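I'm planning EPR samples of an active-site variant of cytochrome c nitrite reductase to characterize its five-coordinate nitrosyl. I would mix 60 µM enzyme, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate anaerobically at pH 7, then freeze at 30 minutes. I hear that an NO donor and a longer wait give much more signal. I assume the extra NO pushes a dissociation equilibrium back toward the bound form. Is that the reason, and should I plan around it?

Plan around the gain, although your explanation remains unproven. In at least one such variant, donor plus another hour doubles or triples the signal, reaching about full occupancy. Freezing at 30 minutes sacrifices half or more. NO might shift that equilibrium, but it could also make fresh nitrosyl from ferric heme, and time alone may contribute.

Your preparation is the same either way. Keep the first 30 minutes as planned, add 30 equivalents of the donor DEANO (1.8 mM), incubate anaerobically for 60 more minutes, and then freeze.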